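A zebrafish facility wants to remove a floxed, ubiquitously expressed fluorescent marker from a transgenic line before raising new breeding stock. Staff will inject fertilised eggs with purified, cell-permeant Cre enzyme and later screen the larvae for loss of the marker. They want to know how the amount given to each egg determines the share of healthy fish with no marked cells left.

Inject about 1 ng of TAT-Cre into the zygote's cell, using 1 nL at 1 µg/µL. Unlike repeatedly translated mRNA, protein is supplied only once. Cleavage divides it among cells, and any lineage escaping excision keeps its marker. This plausibly explains why 100 pg achieves nothing visible and 0.5 ng mostly yields mosaics. Usable yield equals healthy fraction times fully converted fraction. The second factor climbs steeply towards 1 ng, while the first has clearly dropped by 10 ng. Hence expect about two thirds at 1 ng. Other loci may differ, so compare 0.5, 1, 2 and 5 ng.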